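A stronger band seems to mean that bacteria injected more protein into a cell line. But the assay counts everything shielded from an external protease, including protein within engulfed bacteria. Greater uptake possibly explains the difference. In general, surviving a removal step doesn't establish how material survived it.

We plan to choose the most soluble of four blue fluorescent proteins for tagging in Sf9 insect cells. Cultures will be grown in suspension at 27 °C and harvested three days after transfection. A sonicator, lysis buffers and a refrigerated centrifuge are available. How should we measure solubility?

Centrifugation is also a removal step, so match the parts:

- Protease treatment corresponds to the spin.
- Injected protein corresponds to dissolved protein.
- Protein in engulfed bacteria corresponds to aggregates that escape pelleting.

Counting both would overrate a poor tag. In E. coli extracts, aggregates can fluoresce, and sonication can scatter them into the supernatant, probably as fragments. Laboratories differ on this, and it needs testing in insect cells.

Engulfed bacteria can be counted separately, but here it is easier to avoid dispersing the aggregates. Lyse with a mild detergent suited to insect cells, without sonication. Spin above 20,000 × g for 10 minutes, match the fraction volumes, and rank by the percentage of fluorescence extracted. Check against sonicated halves of the same cultures, including soluble mEGFP. If that extracts fully both ways, suspect candidates that extract well only when sonicated.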